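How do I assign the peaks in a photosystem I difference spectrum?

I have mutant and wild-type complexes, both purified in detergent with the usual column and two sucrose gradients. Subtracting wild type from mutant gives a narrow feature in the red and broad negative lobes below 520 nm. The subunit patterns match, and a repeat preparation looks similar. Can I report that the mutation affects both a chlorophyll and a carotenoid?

First find out whether those lobes survive more purification. Loosely attached carotenoid can follow photosystem I through two gradients, and a surplus in the wild type looks just like loss from the mutant. Protein gels cannot reveal this, replicates can repeat a strain's carryover, and HPLC pools loose and integral pigment.

Keep your current spectra. Dilute both samples twofold in sucrose-free buffer, run them side by side on new 10–30% sucrose gradients with 0.05% dodecyl maltoside, and measure the same oligomeric band from each as before. Divide every baseline-corrected spectrum by its 550–750 nm area and multiply by its chlorophyll count per monomer. Then plot the old and new differences together.

If the lobes disappear while the red feature holds, they came from loose pigment. If they only weaken, run another gradient. If they keep their shape and size and exceed the scatter among wild-type preparations, follow up with pigment analysis of the repurified material. A changing red feature suggests damage or free chlorophyll. Evidence on how many gradients suffice is thin, so let your overlays decide.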